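How can a sensible filter discard the thing being sought?

In screens of bacterial extracts for proteins that bind a signalling nucleotide, only wells above a fixed score advance. Selective binders can fall just short, probably because other proteins catch the probe and add noise. Follow-up confined to hits never finds them.

In compiling gene function labels for plants, deleting every "non-plant" term and its subcategories also deletes real root biology, since some animal-defined headings contain labels used for plants. Both filters demand something that certain true cases lack.

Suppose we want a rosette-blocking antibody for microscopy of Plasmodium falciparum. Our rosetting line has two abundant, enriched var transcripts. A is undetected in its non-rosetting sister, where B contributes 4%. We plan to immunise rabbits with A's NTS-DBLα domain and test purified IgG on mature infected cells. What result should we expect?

Here too, an entry requirement decides what gets examined, so atypical true cases vanish untested. Absence from the sister line corresponds to the score or plant label, and B to the lost binder or root function. Yet a little transcript could come from a few cells in a culture that scarcely rosettes. If B is the adhesin, expect an antibody that may stain beautifully and leave rosettes intact.

A variant unique to the rosetting line can stain nearly every mature infected cell and still be a passenger, apparently displayed beside the adhesin. This is known from very few lines, but justifies making NTS-DBLα from A and B together. Test each for binding to uninfected erythrocytes at 100 µg/ml, and compare their antibodies for rosette disruption at 0.1–100 µg/ml. Choose the variant for which staining, binding and disruption agree.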